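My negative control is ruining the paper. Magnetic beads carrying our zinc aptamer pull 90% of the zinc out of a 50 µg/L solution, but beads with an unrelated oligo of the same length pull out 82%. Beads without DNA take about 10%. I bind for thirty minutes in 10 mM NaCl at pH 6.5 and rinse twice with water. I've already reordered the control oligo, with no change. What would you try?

I'd add competing ions to the binding step and replace the water rinses. Your control is probably telling the truth: in 10 mM NaCl, any DNA collects zinc on its phosphate backbone, and water gives it nothing to exchange with. The bare beads show that the DNA accounts for most of the uptake.

Start with 5 mM magnesium chloride alone at pH 6.0, checking the pH after adding zinc. Magnesium probably occupies the nonspecific sites, but a zinc aptamer may need different conditions. Alongside it, try 10 mM MES at pH 6.5 and 100 to 150 mM NaCl with 0, 1 and 5 mM magnesium, bearing in mind that mixed salts can still leave metal on control DNA. Rinse about five times in the matching medium, since a short wash leaves more background. Run aptamer, control and bare beads in triplicate, with the aptamer's original selection buffer as an extra condition. Heat and cool the aptamer before attaching it, and avoid phosphate and citrate, which bind zinc. Measure the supernatant, rinses and an EDTA eluate, and choose the condition where the control drops towards bare beads while the aptamer holds on. Include blanks, because salts and gloves can contribute plenty of zinc.

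You may also have too much DNA. Your zinc is only about 0.8 µM, and with a large excess of sites, both weak and strong binders remove nearly all of it. In the best medium, try a third and a tenth as many beads, checking that both types carry similar amounts of oligo. A real affinity difference should become clearer as uptake falls.

If the two still track each other, the aptamer may be inactive on the bead or no better than ordinary DNA. Compare it with a scramble of the same base composition (or poly-T if it is guanine-rich) in solution, by ITC or equilibrium dialysis. If it wins there, add a longer spacer or attach it by the other end. If it doesn't, switch aptamers or present the material as a DNA sorbent without claiming sequence specificity.

Keep your current result for the paper either way. As the first point in a salt series, it shows reviewers why you chose your final conditions.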